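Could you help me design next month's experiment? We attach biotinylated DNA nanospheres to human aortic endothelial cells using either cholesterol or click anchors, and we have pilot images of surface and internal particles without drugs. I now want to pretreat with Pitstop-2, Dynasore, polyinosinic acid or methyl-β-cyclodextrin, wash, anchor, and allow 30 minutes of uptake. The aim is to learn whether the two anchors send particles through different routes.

Build the experiment around the likelihood that every drug will lower surface signal as well as internal signal, with either anchor. Ranking routes by internal signal alone could make a difference in attachment look like a difference in pathway.

1. Choose doses by testing cell health and binding together. Start near 10 µM for Pitstop-2 and 120 µM for Dynasore, and titrate all four drugs. There may be little room to go higher.

2. Keep the buffer and order of treatment identical, since both can affect attachment. Measure anchor loading after each drug with a fluorescent complementary oligonucleotide.

3. After fixation, saturate exposed particles with one streptavidin conjugate. Permeabilise and apply a second colour. Confirm that omitting permeabilisation almost eliminates that second signal.

4. Remove background and express per-cell values as treated divided by vehicle, using the same anchor and dye. This gives S for the surface and I for the interior, and avoids comparing dyes of different brightness.

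5. Make your main judgement from that pair. Comparable decreases could reflect attachment alone, whereas I well under S points to an additional entry defect.

6. Include a particle dilution series in vehicle cells for each anchor, and plot internal against surface signal. Inhibited cells beneath the curve support impaired entry. This is safer than relying on I/S, because uptake tends to rise less steeply than binding.

7. Compare your two chemistries, add unanchored spheres, and assay binding at 4 °C. Take particular care with methyl-β-cyclodextrin. It extracts cholesterol, so a stronger effect with cholesterol anchors may reflect disturbed anchoring instead of a separate route.

The basis for this forecast is one cell type and particle shape, and the reason binding falls is unresolved. Several of these controls are also untested in this setting. Run a small pilot to find the size of the surface loss in your cells.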